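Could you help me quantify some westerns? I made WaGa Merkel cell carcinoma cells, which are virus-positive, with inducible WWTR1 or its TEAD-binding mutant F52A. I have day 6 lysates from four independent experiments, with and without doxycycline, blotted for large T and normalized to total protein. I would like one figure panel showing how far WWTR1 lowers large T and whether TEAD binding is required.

Most people would start by setting the F52A lane to 100%. However, F52A can itself raise large T, which would exaggerate the wild-type decrease. Few lines have been examined, so check yours.

Repeat the induction alongside a same-vector GFP line. Calculate log2(induced/uninduced) for every line, then subtract GFP's value from the wild-type and F52A values. Plot both differences and test each two-sided. A wild-type decrease with a flat or rising mutant supports TEAD dependence. Quote the wild-type change against GFP as the repression, and report any F52A increase as its own finding.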